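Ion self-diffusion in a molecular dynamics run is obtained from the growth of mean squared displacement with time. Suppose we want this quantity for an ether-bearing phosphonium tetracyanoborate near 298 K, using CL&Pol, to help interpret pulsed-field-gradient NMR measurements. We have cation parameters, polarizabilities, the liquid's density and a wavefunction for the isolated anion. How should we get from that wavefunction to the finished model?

Assign the anion atomic dipole moment corrected Hirshfeld (ADCH) charges, and confine Lennard-Jones well-depth scaling to cation–anion pairs.

To see why, note that displacements arise from forces between neighbours. A polarizable site in a field E gains energy −αE²/2, so a field error δE adds about −αE·δE, a term that nonpolarizable validation never probes. CHELPG fits the potential outside the ion, leaving the interior boron and carbons loosely determined. This is a plausible, unconfirmed source of the anion aggregation that can make diffusion around four to seven times too slow.

We can bypass the fit by dividing up the electron density ρ itself:

1. Define weights from free-atom densities, w_A = ρ_A⁰/Σ_J ρ_J⁰.
2. Integrate to obtain q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge.
3. Replace each atomic dipole with nearby correction charges that reproduce it and sum to zero.
4. Symmetrize, require a total of −1, and then split each charge between core and Drude.

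If like-ion well depths are also scaled, expect low density and diffusion ten- to twentyfold too high. Few liquids support this prescription, so test it against your density and NMR values.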